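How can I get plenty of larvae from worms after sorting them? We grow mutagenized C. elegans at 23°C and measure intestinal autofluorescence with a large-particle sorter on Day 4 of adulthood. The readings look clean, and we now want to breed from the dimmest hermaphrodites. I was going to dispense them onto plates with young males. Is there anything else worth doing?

Keep the males, since self-sperm are mostly gone by then, but add an earlier FUdR pulse. Although the drug prevents hatching, temporary exposure can give aged mothers more progeny than mating alone. Use 25 µM between 48 and 72 hours after preparing eggs, then move everything to seeded plates without drug. Sort at 144 hours and add unmutagenized Day 1 males. This has not been widely tested, so compare viable broods with and without the pulse, both mated and unmated, and check that treatment does not shift your fluorescence readings.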